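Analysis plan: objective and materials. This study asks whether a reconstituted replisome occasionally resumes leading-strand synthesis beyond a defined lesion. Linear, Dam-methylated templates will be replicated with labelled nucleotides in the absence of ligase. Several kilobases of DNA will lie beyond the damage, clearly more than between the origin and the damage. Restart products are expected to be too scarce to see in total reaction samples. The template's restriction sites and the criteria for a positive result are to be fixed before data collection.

Enrichment will rely on single-stranded gaps resisting duplex-specific enzymes. Because lagging-strand daughters can survive cleavage about 20 nt downstream, whereas restart gaps can exceed 85 nt, three different enzymes will have unique sites near 20, 55 and 85 nt. These positions are provisional, being supported only qualitatively in one yeast system.

Products will be cut near the origin, and full-length DNA electroeluted. Aliquots will receive DpnI with cumulative additions of the three enzymes, nearest first, before native and then denaturing electrophoresis.

Resistant full-length material will be classified by strand content. A positive result requires a stalled strand matching the cut-to-lesion distance and a restart strand matching the lesion-to-end distance minus the gap. Fragments of a few hundred nucleotides will indicate lagging-strand contamination. The primary analysis will use the shortest window eliminating those fragments while retaining both leading-strand products.

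Both products must be absent from undamaged-template and firing-factor-omission controls. Cleavage far downstream will not count as confirmation, since contaminants share that property. Recovery will be reported as a lower bound.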